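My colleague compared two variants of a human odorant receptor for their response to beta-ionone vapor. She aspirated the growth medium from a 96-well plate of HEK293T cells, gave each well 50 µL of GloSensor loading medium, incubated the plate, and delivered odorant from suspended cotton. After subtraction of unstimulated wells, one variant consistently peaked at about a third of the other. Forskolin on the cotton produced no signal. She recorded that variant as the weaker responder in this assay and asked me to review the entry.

Her conclusion stands. A gap of this size can be an artifact when some wells are read under a thin layer of medium, which lowers the response even though vapor has less liquid to cross. Here, however, aspiration was followed by refilling every well to 50 µL. Both variants were therefore measured at the same suitable depth, and volume does not explain the difference. Comparing the background-subtracted peaks in the ordinary way is appropriate. I approved the entry, and she can go ahead and plot the two responses.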